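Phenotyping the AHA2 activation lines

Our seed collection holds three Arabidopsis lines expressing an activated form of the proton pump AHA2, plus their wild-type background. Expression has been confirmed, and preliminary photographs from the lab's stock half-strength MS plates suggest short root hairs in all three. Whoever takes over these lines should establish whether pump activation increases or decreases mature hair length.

1. Plan for two buffer strengths. Stock plates contain 0.5 g/L MES, which activated roots overwhelm, and the resulting acidity shortens their hairs. With 10 mM MES the same lines may exceed wild type. This choice matters most, because it can reverse your conclusion.
2. For a litre of strong medium, dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES (2.13 g monohydrate). Deduct any MES in the salt mix so that the total is right. Adjust to pH 5.7 with KOH, make up to volume, add 8 g agar and autoclave.
3. Make a companion batch with 0.5 g/L MES. Consider balancing potassium, since the batches take different amounts of KOH and high potassium affects activated lines.
4. Sow all four genotypes on both batches together, so that sowing date cannot masquerade as a buffer effect. Put wild type on a series from pH 5.7 to 5.0 to isolate the response to acid.
5. Photograph at a single age between 2.5 and 3.5 days. Trace several hundred hairs per group, but count seedlings or plates as replicates, because hairs share their root's conditions.
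6. Where possible, watch about ten hairs per genotype for eight to ten hours, until they stop. A short hair may have grown quickly and quit early.
7. Calculate each line's difference from wild type on each medium and test the genotype-by-buffer interaction. If strong buffer erases or inverts the deficit, medium acidification is the likely cause.
8. Verify acid release by moving spare seedlings to 0.006% bromocresol purple plates at pH 6.5, which yellow near pH 5.2. Should roots also acidify the strong medium, try more MES and check that wild type grows normally.
9. Report both media. Evidence for the reversal is narrow and 10 mM has not been optimised, so rely on your own paired plates. Longer hairs do not prove wall loosening, since pH also affects nutrient uptake.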